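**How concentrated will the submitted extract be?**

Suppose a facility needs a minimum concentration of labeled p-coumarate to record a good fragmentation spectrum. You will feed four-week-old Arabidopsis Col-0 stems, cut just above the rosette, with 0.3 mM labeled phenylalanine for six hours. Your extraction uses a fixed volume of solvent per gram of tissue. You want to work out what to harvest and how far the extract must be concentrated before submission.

An extract reflects the mass-weighted average of the tissues in it. Let the bottom 2 cm contain labeled p-coumarate at B nmol/g and make up a fraction f of the harvested mass. If the remainder contains B/R, then:

Average concentration = B × [f + (1 − f)/R].

A uniform stem would have R = 1. Under this feed, however, R is roughly twenty to thirty, as it is for labeled phenylalanine. Taking R = 25 and an illustrative f = 0.1 gives about 0.14B. Harvesting only the base makes f = 1 and gives B, about seven times as much.

With v mL of solvent per gram, fractional recovery r and a target of T nmol/mL:

Required concentration factor = Tv / {rB × [f + (1 − f)/R]}.

In this illustration, whole-stem extract needs about seven times more concentrating, which also concentrates its background compounds. Therefore rinse three times, pool ten bottom 2 cm segments, measure B on an aliquot, and concentrate by Tv/(rB) if that exceeds one.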